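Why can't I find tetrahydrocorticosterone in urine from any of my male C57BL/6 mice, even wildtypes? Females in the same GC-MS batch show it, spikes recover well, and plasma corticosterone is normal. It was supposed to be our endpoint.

This is most likely a real sex difference in metabolism. Mouse liver handles steroids very differently in males and females, and urinary tetrahydrocorticosterone can be undetectable in healthy C57BL/6 males, making it a useful endpoint only in females. Much of the males' corticosterone leaves as more polar 20-reduced, hydroxylated and acidic metabolites, and a large share goes into faeces. Your female samples, spikes and normal plasma all argue that the instrument and the adrenals are fine.

The one analytical possibility worth checking is conjugation, because a spike of free steroid doesn't test hydrolysis. Split a male pool three ways and compare your usual prep, extra glucuronidase and sulfatase, and enzyme followed by solvolysis, with a female pool alongside. If the peak appears, adopt that prep. Check also that your method covers both tetrahydrocorticosterone and its 5α isomer, which elute separately.

Run those same extracts in full scan, about m/z 90 to 800 for MO-TMS derivatives, with a longer final hold to catch late peaks. Look for 20-dihydrocorticosterone and its hydroxylated forms, particularly 6β-hydroxy-20-dihydrocorticosterone. If these are plentiful and tetrahydrocorticosterone is still missing, the explanation is metabolic and chasing sensitivity is unlikely to give you a robust assay.

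In that case, I'd change the endpoint to the sum of the three or four most abundant corticosterone metabolites, expressed per 24 hours or relative to creatinine and analysed separately by sex. Your stored urines should serve for this. Choose the peaks in wildtypes before comparing groups, and confirm that they rise after ACTH or fall after dexamethasone, which is especially useful where you can't buy standards. If your aim is to detect 21-hydroxylase deficiency, look instead for tetrahydroprogesterone with three additional hydroxyls, which reflects the accumulating progesterone in both sexes, and confirm it by full scan in your line.

If that's too much development, urinary free corticosterone by LC-MS/MS or a mouse-validated faecal corticosterone metabolite assay will track adrenal output. If you chose tetrahydrocorticosterone specifically to measure A-ring reductase activity, measure that directly in liver incubations instead. Either way, record the existing male results as below the detection limit, since zeros would distort your statistics.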